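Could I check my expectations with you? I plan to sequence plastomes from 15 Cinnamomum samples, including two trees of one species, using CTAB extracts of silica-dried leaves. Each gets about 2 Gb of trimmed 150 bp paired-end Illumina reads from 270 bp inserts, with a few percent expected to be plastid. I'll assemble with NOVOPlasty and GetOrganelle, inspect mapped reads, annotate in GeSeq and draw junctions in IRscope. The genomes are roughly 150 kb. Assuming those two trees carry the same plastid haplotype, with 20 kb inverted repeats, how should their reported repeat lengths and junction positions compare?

Let's imagine that our two trees come out with different repeat lengths, although both assemblies are circular and look well covered. Working backwards, we would suspect a misplaced boundary, since reads from the two repeat copies map equally well to either. Our 270 bp inserts cannot span a 20 kb repeat, but they only need to span each transition into single-copy sequence. If 3% of 2 Gb is plastid, we have roughly 400-fold coverage, so hundreds of fragments should cross each junction. A wrongly duplicated or omitted stretch would also produce an approximately twofold step in depth, which our read inspection should reveal.

Could plastid-like sequence in the nucleus or mitochondrion mislead both assemblers? It would have to compete with the true junction reads. Nuclear copies should sit at only a few-fold coverage, and mitochondrial copies are usually well below plastid depth in leaves. That makes a wrong consensus unlikely, especially with two different assembly methods.

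That leaves how we write down the circle. Short reads cannot establish the relative orientation of the two single-copy regions, and both arrangements normally coexist in a plant. The assemblies may therefore have opposite small single-copy orientations or different starting points. This can change coordinates and make the IRscope drawings look different, but it changes neither the repeat nor its real boundaries. We just need to give both genomes the same start and orientation, with no repeat split across the sequence ends, and annotate them with the same references.

We should then get identical repeat lengths of about 20 kb and the same four junction positions, with matching distances to neighbouring genes such as ycf1, ndhF and ycf2. Any remaining discrepancy would send us back to the assembly or annotation, but we have no particular reason to expect one.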